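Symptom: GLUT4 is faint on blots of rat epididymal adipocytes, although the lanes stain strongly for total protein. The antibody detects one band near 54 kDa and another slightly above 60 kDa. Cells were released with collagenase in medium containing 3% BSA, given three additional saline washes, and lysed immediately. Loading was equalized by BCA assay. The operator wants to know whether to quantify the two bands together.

The upper band sits where albumin from the digestion medium would run.

Likely cause: BSA persists through extra washes and attracts antibodies nonspecifically. It also counts as sample protein, so each lane receives less adipocyte material than intended.

Remedy: Exclude the upper band, and check whether an anti-BSA antibody marks the same position. Exclusion alone leaves the normalized signal too low, so prepare fresh cells with albumin omitted from digestion onward, lysing them promptly. Recovery is not known to suffer, but this is little tested. Confirm it by processing one fat pad both ways.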